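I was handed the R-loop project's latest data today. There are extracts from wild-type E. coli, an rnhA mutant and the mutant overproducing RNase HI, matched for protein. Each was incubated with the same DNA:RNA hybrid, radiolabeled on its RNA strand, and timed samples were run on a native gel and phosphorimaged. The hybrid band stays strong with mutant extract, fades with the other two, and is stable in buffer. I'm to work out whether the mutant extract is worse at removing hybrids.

Can I trust the band to be hybrid? These extracts will contain plenty of structured RNA. If this were an S9.6 blot of cellular nucleic acid, that would matter, because the antibody sees double-stranded RNA, whose level can follow both mutation and rescue. I would then treat everything with RNase III and count only what RNase H removed.

Here, though, the signal comes from a radiolabel on the substrate we supplied. No antibody is involved, and the cells' own RNA is invisible to the imager. An extra digest would have no false signal to remove, so I'll quantify the gel in the normal way.

I'll check for saturation, box the intact hybrid band, subtract lane background, and divide by the time-zero value. Then I'll plot the fraction left against time and compare initial slopes per microgram of protein, using independent extracts for the error bars.

If the mutant is reproducibly slower, I'll write that its extract has less hybrid-removing activity and that supplying RNase HI restores it.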